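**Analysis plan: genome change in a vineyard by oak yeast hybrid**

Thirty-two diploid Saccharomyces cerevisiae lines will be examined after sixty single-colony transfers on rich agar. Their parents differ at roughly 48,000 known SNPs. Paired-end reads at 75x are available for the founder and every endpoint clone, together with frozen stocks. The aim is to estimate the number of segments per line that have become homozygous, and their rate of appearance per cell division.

Only segments supported by ten or more consecutive SNPs, assessed before merging, will enter the estimates. Correlated genotyping errors can mimic smaller segments, especially those of two or three markers, despite deep coverage and careful alignment. These will remain candidates unless independently verified.

Because this threshold may not transfer between hybrids or callers, we will sequence one complete tetrad from each of five lines, treating 4:0 segregation as confirmation and 2:2 or 3:1 as contradiction. The lowest threshold that excludes every contradicted segment will govern all lines. We will also report totals under alternative thresholds.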